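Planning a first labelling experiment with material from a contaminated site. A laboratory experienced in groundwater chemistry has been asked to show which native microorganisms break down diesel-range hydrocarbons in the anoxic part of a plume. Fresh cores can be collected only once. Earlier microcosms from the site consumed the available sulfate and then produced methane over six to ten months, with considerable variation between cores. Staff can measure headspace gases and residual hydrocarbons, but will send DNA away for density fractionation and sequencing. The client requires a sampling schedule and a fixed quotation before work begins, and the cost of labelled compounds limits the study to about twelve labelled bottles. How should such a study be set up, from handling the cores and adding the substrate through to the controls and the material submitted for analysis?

I would use DNA stable isotope probing with uniformly 13C-labelled hexadecane, fixing the number of analyses in the quotation but letting activity determine harvest dates. This identifies alkane degraders, so aromatics would need a separate study.

1. Collect three cores and site groundwater. Keep them sealed, anoxic and cool, and freeze starting material at −80 °C.
2. Homogenise each core separately under nitrogen. Use about 30 g of sediment and 50 mL of anoxic groundwater per butyl-stoppered bottle, at site sulfate levels.
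3. Add about 10 mg of hexadecane, coated onto sterile sand with any solvent evaporated.
4. Prepare four labelled bottles per core, each with an unlabelled twin. Add unamended and killed controls, and spare unlabelled bottles for hydrocarbon extraction.
5. Incubate in darkness near site temperature, measuring methane and sulfate every two to four weeks. Outsourced 13CO2 and 13CH4 measurements are the best evidence of label turnover.
6. Harvest one pair per core during sulfate reduction, early methanogenesis and active methanogenesis, keeping the fourth in reserve. Match twins by conversion, even if their harvest dates differ, because methanogenic cultures can run weeks to months later on fully labelled hexadecane.
7. Submit 18 extracts, ideally with 2 to 5 µg of DNA each. Request about 12 fractions per gradient, with densities, 16S qPCR and amplicon sequencing. Degraders should shift heavier only in labelled bottles.

The labelled bottles may not lag at this site, but allow twice the earlier timings by quoting for up to twenty months of incubation plus three for analysis, with a priced extension. If the client insists on dates, stagger the labelled harvests later and more widely than the controls. Test DNA yield at the outset, and enlarge the microcosms if it is low.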